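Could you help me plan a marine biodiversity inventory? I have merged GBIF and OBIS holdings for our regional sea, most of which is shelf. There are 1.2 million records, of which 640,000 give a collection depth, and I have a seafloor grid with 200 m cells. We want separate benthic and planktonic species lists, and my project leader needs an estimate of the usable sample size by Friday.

The standard move is to discard everything deeper than its pixel and assume a modest loss, but that can cost half the records with depth, chiefly over the shelf. Bottom samples probably fail through small mismatches, taking whole station lists with them.

Provisionally, budget for 320,000 classifiable records, with perhaps one in twenty benthic. Outcomes differ among compilations, so replace that estimate before Friday by putting a random subset through these steps.

1. Divide the sea at 500 m. Reject shallow-side records that claim greater depths, probably just a few per thousand.
2. Assign depthless records to zones by position and mark them.
3. Find d, the collection depth minus the pixel depth, both positive downward. With t set from depth accuracy, call d < −t planktonic and |d| ≤ t benthic. Hold d > t aside without deleting it.
4. Repeat with other tolerances, and inspect the held records by source and taxon.

Give your leader the contour loss and the pixel loss as two figures. Held and depthless records can still serve the overall inventory.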